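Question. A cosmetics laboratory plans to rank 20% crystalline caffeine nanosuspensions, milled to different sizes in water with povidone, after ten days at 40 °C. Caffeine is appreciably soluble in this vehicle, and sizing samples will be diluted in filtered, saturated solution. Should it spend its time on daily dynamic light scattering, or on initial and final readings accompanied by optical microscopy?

Model answer. Dissolution during dilution is the obvious worry, but the saturated diluent addresses it. More serious is judging a mixed population by its mean, since a stable majority can mask a transformed minority. Whole-cell assays likewise miss the blocking of a signalling protein at one membrane, because it stays active elsewhere.

Here, abundant nanoparticles could give steady readings while scarce needles settle or go unsampled, so a recrystallised batch might win. This probably explains misleading readings with azelaic acid, and is worth suspecting for caffeine.

Choose the second option, because no stability ranking is safe before microscopy. View undiluted, redispersed samples at 200× and 500× before and after storage, and disqualify those containing needles longer than 2 µm. Give the finest batch no presumption of safety, as its crystals dissolve most readily and may feed growth fastest in the warmth.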